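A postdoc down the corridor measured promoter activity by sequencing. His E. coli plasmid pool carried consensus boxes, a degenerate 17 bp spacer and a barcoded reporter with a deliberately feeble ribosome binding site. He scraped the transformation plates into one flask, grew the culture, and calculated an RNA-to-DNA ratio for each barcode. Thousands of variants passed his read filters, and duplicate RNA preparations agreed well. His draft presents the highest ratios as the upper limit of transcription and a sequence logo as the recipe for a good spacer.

The ratios may be accurate, but both conclusions assume that the flask contains a fair sample of what he assembled. With nearly ideal promoters, most variants can vanish between transformation and colony growth. Dividing by DNA counts cannot correct for an absent barcode, and deeper sequencing cannot measure a clone that never grew. His feeble ribosome binding site is no guarantee, since transcription or the transcript can itself be harmful. Support for this comes from a single host, vector and reporter, so I would ask him to test his own pool as follows.

1. He should assemble three pools in replicate: the original, one with 15 bp spacers, and one containing the degenerate region without boxes. DNA quantities and competent cells must match.

2. Before scraping, he should count colonies on dilution plates and divide the original pool's yield by each control's. A ratio below one by more than replicate noise suggests that variants are being lost.

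3. He should compare spacer composition across pools, counting each clone once and using at least several dozen per pool. Chance predicts 1/4^k for k particular bases at one position, while the boxless pool captures oligo bias. Contrasting high and low ratios hides enrichment common to all survivors.

4. He should remake the pool at another translation strength, with his best promoter recloned as a benchmark. Stronger promoters appearing only under weaker translation would implicate protein burden. The same ceiling in both would leave the true limit unknown.

5. He should hold each enriched motif constant in an otherwise random pool and measure activity, since his logo may depict ways of turning transcription down.

The first three steps decide whether the draft stands. If they reveal selection, his upper limit becomes the strongest activity recoverable in this construct. He could try single-copy integration, another reporter or repression until sampling, but these are unproven and count as successful only when yield and composition approach the controls.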